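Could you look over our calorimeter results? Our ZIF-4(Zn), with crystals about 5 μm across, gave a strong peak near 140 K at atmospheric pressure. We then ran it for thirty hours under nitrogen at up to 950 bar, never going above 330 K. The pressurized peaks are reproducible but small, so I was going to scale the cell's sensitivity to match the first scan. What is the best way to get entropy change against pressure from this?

Hold off on rescaling, because you probably have a different material now. Even at these mild conditions, nitrogen in the pores can lastingly shift the transition tens of kelvin within hours and deactivate much of the sample, partly as a dense polymorph.

First, rerun the recovered powder at atmospheric pressure, looking well above 140 K for a faint peak. Pair that result with your pressure data. Next, quantify dense and untransformed mass fractions by diffraction on either side of that peak. Subtract both from one to get f, and give each entropy change both per total mass and divided by f.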